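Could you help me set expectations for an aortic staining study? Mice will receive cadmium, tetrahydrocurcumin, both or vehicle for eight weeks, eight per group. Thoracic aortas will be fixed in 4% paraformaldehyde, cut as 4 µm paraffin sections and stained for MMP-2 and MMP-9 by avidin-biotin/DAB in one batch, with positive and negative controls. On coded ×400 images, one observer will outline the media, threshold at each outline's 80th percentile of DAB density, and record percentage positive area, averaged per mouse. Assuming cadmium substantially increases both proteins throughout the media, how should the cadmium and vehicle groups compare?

The step that determines your result is the threshold. The 80th percentile of an outline is, by definition, the density exceeded by 20% of the pixels in that outline. If cadmium darkens the whole media, the percentile rises with it, and 20% of the area is still called positive. A pale vehicle section will also score 20%, even if its darkest pixels are only background. This removes the entire difference you want to measure, however large it is. Your staining controls could look perfect by eye, yet the negative control would also score about 20% if analysed this way.

Inconsistent thresholding by the observer is much less of a concern. The percentile rule leaves almost no discretion, and redrawing an outline only changes which pixels make up the top fifth. Tied pixel values or saturated staining could move the result somewhat away from 20%, but those departures would not reliably reflect protein abundance.

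You should therefore expect the cadmium and vehicle groups to be essentially identical, at about 20% positive area for both MMP-2 and MMP-9, with suspiciously little scatter. The two tetrahydrocurcumin groups will give the same value. That would be a false negative produced by the analysis, even with visibly browner cadmium sections.

To fix it, acquire all images with the same illumination, exposure and white balance, separate the DAB signal from the counterstain, and choose one absolute threshold per antibody using the negative and positive controls before decoding. Apply that threshold unchanged to every outline. Also record background-corrected mean DAB optical density across the media, since positive area can plateau when staining is widespread, and treat it as semiquantitative. With that analysis, cadmium should exceed vehicle for both proteins. Any images already taken under fixed settings can simply be reanalysed without restaining.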